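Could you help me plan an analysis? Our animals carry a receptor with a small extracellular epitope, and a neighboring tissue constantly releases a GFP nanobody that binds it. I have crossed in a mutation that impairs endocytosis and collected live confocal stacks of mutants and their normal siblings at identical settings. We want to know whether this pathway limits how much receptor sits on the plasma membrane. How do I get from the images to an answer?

The usual approach is to treat green intensity as surface receptor and expect brighter mutants. Its flaw is that nanobody enters the cell with the receptor, while fresh nanobody keeps labeling new arrivals. Despite acidity and degradation, the internal store can supply most of the light. In that case, expect dimmer mutants with fewer puncta, even if their surface receptor increases.

1. Establish where the light comes from in normal siblings, because everything else depends on this. Subtract background and compare summed punctate with summed diffuse fluorescence. Photobleach both pools using a directly tagged receptor. Surface receptor recovers by lateral diffusion, while isolated vesicles recover poorly. Surface clusters can also be immobile, so check overlap with AP-2 and the late endosome marker Rab7.
2. Add a cytoplasmic red tag. Red-only puncta suggest biosynthetic carriers, while both colors together mark receptor that has reached the surface at some point. Confirm that green labeling requires the epitope.
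3. Measure total green and puncta per micron separately for each genotype. At steady state, total signal is S(1 + kT), where S is surface fluorescence, k the internalization rate constant and T the effective lifetime of internal fluorescence. A complete block dims the cell unless S rises at least (1 + kT)-fold. If both measurements fall, suspect reduced uptake first.
4. Apply an acute block, such as temperature-sensitive dynamin, and treat controls identically. Loss of puncta supports an endocytic origin. If they persist, verify the block, then use the two colors, endosome markers and another perturbation.
5. Check the red channel for reduced expression or retention in the cell body, and confirm that mutants still secrete nanobody.
6. Assess distribution with a direct endogenous tag, since overexpression can mislocalize receptors.

Evidence for dimming comes from one receptor in one neuron type, so measure your own effect size. If step 1 shows mostly surface signal, your mutants may indeed brighten.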